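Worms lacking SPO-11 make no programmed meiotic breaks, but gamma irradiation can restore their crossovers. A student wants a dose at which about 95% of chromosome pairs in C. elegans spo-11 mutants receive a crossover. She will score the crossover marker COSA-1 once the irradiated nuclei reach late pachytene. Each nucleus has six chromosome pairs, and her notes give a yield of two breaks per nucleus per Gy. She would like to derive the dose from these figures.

The usual approach divides the required breaks by the yield, and it fails when the goal is a RAD-51 focus count. Wild-type mid-pachytene nuclei show only about 0.7 extra foci per Gy after an hour, a third of the prediction. This student, however, is scoring crossover markers at low doses, the very readout from which the worm yield is inferred. No conversion to RAD-51 foci enters, so she can use the yield unchanged.

A dose D produces an average of 2D effective breaks across six pairs, or about D/3 per pair. If breaks fall independently, their number is Poisson distributed, and the chance that a pair receives none is exp(−D/3). Because one effective break generally suffices for a crossover, the fraction of pairs with one is 1 − exp(−D/3).

Setting this to 0.95 gives D = 3 × ln(20), or about 9 Gy. She should expect about 5.7 COSA-1 foci per nucleus. Reported radiation responses, including the RAD-51 shortfall, vary between laboratories, so she should confirm her count alongside an unirradiated control.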